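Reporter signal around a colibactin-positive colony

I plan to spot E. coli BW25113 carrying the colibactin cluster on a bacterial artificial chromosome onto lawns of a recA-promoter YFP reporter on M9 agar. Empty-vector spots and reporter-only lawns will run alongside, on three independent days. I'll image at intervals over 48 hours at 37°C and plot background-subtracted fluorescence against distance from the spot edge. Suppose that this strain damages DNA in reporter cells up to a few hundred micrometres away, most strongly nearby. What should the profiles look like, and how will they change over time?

DNA damage induces the recA promoter, so YFP should track exposure, with a lag for expression and maturation. An engineered host might deliver colibactin differently from a natural producer, but that would matter only when extending the result to natural isolates, and these profiles describe this strain.

Expect fluorescence to peak at or just outside the spot edge and fall to baseline within a few hundred micrometres, while empty-vector and reporter-only profiles stay roughly flat. Early curves will show little, with signal probably emerging after several hours. The peak should then rise and the detectable zone widen modestly, levelling off as growth slows and leaving a narrow, persistent halo.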